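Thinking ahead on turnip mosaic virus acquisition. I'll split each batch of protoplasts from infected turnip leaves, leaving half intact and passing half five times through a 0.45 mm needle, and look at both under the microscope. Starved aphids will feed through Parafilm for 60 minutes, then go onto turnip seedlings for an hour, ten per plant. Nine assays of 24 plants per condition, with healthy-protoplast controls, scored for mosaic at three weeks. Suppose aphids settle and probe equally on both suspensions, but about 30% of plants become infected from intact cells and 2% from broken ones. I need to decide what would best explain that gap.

Transmission of this potyvirus requires both virions and the helper protein HC-Pro, which attaches them to the aphid's stylets. Equal settling and probing make a feeding difference unlikely, and healthy-protoplast controls exclude stray infection. Neither those controls nor the microscope would reveal damage to the virus itself, however.

Could the needle have inactivated the particles? With ten aphids per plant, infection rates of 30% and 2% correspond to roughly 3.5% and 0.2% transmission per aphid, so something like 95% of the transmissible virus would have to be lost. Protoplasts are fragile objects tens of micrometres across, whereas virions are flexible filaments about 0.7 μm long that tolerate tissue grinding for mechanical inoculation. Five passes through a 0.45 mm bore should burst the cells while leaving most particles infectious. Shear damage is therefore a poor explanation.

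The more relevant question is what is lost along with the cell. An aphid puncturing a protoplast samples virions and HC-Pro together at cytoplasmic concentrations. Rupture dilutes both, plausibly by a hundredfold or more depending on cell density, and exposes the labile helper to vacuolar contents. It also removes any ability of the cell to assemble transmissible complexes in response to probing. All of these make acquisition depend on cell integrity, but this comparison cannot separate them, so it would not by itself demonstrate an active cellular response.

The gap is best explained by efficient acquisition depending on intact infected cells, where aphids meet virions and functional HC-Pro together in a transmissible state. The broken suspension most likely still contains plenty of infectious virus that aphids acquire or retain poorly. If both suspensions were rubbed onto leaves in a dilution series, they would be expected to show similar infectivity despite the fifteenfold difference in plants infected by aphids.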